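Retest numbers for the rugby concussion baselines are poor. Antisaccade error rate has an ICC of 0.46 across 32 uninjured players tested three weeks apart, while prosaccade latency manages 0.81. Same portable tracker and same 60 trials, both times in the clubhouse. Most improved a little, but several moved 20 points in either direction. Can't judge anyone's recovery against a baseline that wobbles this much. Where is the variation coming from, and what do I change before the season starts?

My best bet is too few trials, with practice and day-to-day state on top. Your reliable latencies suggest the tracker is basically sound.

1. Sampling noise is large. At a 25% error rate, two runs of 60 antisaccades can differ by 15 points by chance, or 22 if half your trials are prosaccades. Collect 120 antisaccades in three blocks of 40, with short rests.

2. Practice probably explains the general improvement. Give 10 to 15 practice trials with feedback at every visit, and run a full familiarisation session a few days before the baseline.

3. Sleep, alcohol, training and distraction could explain the bigger swings. Test in a quiet room before training, at a consistent time, at least 48 hours after a match. Script the instructions, because stressing speed raises errors.

4. Scoring may be counting guesses or blinks. Exclude latencies under 80 ms and score the first saccade larger than about 2 degrees.

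To separate these, calculate each existing session's odd versus even trial reliability with the Spearman-Brown correction. A value near 0.5 means you have too few trials to distinguish such similar players, while 0.8 or more points to changes between days. A consistency ICC well above the absolute agreement ICC implicates practice. Then check the biggest movers' traces and valid trial counts. More errors with shorter latencies suggests rushing.

Retest about 20 players on the revised protocol. Your threshold for real change is the mean practice shift plus or minus 1.96 times the standard deviation of their differences. Repeat any unusually poor baseline, since it could hide a later impairment.

If that band stays too wide, try correct antisaccade latency, which is often more repeatable, alongside prosaccade latency. Either way, use these scores only to support clinical assessment, because a concussed player can still test within baseline limits.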